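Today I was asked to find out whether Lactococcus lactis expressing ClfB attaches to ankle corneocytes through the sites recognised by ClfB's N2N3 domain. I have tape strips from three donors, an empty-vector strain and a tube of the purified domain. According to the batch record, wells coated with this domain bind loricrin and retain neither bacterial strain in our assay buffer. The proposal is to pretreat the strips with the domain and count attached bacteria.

I should go ahead with ClfB's own domain as the blocker and read the counts in the usual way. That choice becomes misleading when a domain associates with the same adhesin on the bacteria, since it may then supply new attachment sites while covering the old ones. With an aggregation-promoting protein such as FnBPB, I would choose another adhesin sharing the ligand. Here, however, the immobilised domain is active and does not capture ClfB-bearing cells in the buffer I will use, so that route is absent.

I will divide each donor's strips among buffer, 6 µM ClfB domain and 6 µM nonbinding ClfA domain. After 40 minutes at room temperature and a wash, the bacteria go on for one hour at 37 °C, with the empty-vector strain showing background. I will count ten or more cells per condition blind and calculate 100 × treated mean / buffer mean for each donor.

A fall specific to ClfB will indicate that the bacteria use sites the domain occupies. Because ClfB has several ligands, I will not attribute it to loricrin alone.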